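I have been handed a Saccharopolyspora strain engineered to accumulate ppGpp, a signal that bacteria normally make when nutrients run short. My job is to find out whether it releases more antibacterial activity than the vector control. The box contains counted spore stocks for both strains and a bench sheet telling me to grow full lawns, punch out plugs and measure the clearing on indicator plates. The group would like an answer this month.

This construct imitates hunger, so I need a control that is still reasonably well fed. A full lawn probably eats through its agar early and could start making antibiotics unaided. I might then see matching zones even if the construct works.

I'll borrow the starting point used for ATP drains in Streptomyces, about 10³ spores per plate, by spreading 100 µL at 10⁴ viable spores per mL. Support is modest even there, and labs disagree. With a different genus and intervention, I must check for myself, so I'll also plate 10⁴ and 10⁵ and watch the control.

I'll hold the agar at 20 mL per 9 cm dish and avoid extra phosphate, which might silence both strains. Plugs will come from comparably covered patches on days two to four, adjusted if growth is slow. Cellophane cultures will give me dry weights.

Once I find dependable growth with little control activity, I'll repeat that comparison from scratch. If the zones still match, I want mycelium and agar extracts run on the same LC-MS before I say no.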